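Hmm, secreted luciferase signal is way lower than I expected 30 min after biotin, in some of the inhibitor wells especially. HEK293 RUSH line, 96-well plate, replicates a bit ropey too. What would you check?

My first bet is that 30 minutes is too early. Many RUSH cargoes are still mostly in the Golgi then, so you're measuring the foot of the curve, where small timing differences make replicates noisy. The inhibitor wells may simply be showing real inhibition on top of that. Run 0, 30, 60, 90, 120 and 180 minutes with and without biotin, and use a point on the steady rise, probably 60 to 120 minutes.

Next I'd suspect cell loss and handling, because HEK293 cells lift easily and some inhibitors make that worse. Look at the wells before and after washing. Coat with poly-D-lysine, add biotin as a warm concentrate with a multichannel, and fill the edge wells with buffer. Keep the plate at 37°C, since cooling slows transport, and spin the collected medium so stray cells don't contribute signal.

The most useful single check is to read the lysate as well as the medium, then calculate the fraction secreted. A normal total with a low fraction means slow or blocked release. A low total points to fewer cells, less reporter or inhibition of the luciferase itself. To test that last possibility, add each compound to medium that already contains secreted reporter. If the signal drops, dilute samples before reading or confirm by blot. Match DMSO throughout, ideally at 0.1 to 0.5%.

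If vehicle wells stay low even at two hours, make fresh biotin and use 40 µM final, with enough excess to cover any avidin in the medium. High signal without biotin instead suggests leaky retention, so grow the cells in biotin-free medium with dialysed serum and wash before release. Brefeldin A at 5 µg/ml will show you what a full block looks like.

Finally, use fresh substrate and keep the delay before reading constant. With Gaussia in particular, the flash fades fast enough to spoil replicates across a plate, so use an injector or a glow reagent.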